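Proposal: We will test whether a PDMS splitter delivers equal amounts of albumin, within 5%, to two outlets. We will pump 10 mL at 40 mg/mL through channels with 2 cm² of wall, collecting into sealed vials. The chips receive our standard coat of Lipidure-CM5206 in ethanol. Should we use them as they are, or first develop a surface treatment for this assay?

Review: Evaporation could distort the collected samples, but sealed vials take care of it. More interesting is the reliance on a finish whose solvent scarcely swells its support, which probably leaves it weakly attached. PDMS given this MPC polymer in ethanol can bind protein much as bare PDMS does. Lasting protection comes from 0.5 wt% in 1:9 (v/v) ethanol/chloroform, probably because swelling lets the chains lodge in the surface.

Your walls may therefore bind albumin. To make the split look unequal, however, they would have to remove an appreciable share of it. An adsorbed layer holds roughly a microgram per square centimetre or less, and you are supplying 400 mg. Even a hundred such layers would take only about 0.05%, far inside your tolerance.

Take the first option. Use the standard chips, measure the volume and concentration from each outlet, and compare the amounts.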